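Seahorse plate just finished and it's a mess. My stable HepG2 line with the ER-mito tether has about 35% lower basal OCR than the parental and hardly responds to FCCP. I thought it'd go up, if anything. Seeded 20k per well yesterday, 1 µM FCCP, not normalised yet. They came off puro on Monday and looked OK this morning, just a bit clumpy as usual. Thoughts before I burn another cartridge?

My best bet is fewer or unevenly attached cells in the tether wells, with an FCCP dose that doesn't suit them. I wouldn't call it a phenotype yet.

1. Check cell number first. If you still have the plate, look for bare centres or lifted clumps, then normalise to protein or DNA. Similarly reduced ECAR also suggests fewer cells. Next time, dissociate with Accutase, seed on collagen and rest the plate for an hour at room temperature.

2. Titrate FCCP, since normalising won't fix a flat fold response. Try 0.25, 0.5, 1 and 2 µM on both lines, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. If the parentals also responded weakly, use fresh stock.

3. Allow a week off puro, as selection stress can linger.

4. Consider the tether itself. Tight or excessive contacts can overload mitochondria with calcium, so OCR needn't rise. Compare morphology and TMRM signal (about 20 nM) before using another cartridge.

One plate will cover both lines at two densities and all four doses, with five wells each. If the defect survives that, try lower or inducible expression alongside a single-anchor control, which separates tethering from overexpression.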